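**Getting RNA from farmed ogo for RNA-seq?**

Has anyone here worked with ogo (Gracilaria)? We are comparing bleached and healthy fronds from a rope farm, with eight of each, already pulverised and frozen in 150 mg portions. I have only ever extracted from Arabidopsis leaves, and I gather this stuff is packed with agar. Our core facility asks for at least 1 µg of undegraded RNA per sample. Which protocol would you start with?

**Best answer:** If your leaf kit uses guanidine and silica spin columns, keep it. Get the frozen powder straight into lysis buffer, vortex, spin, and load only the cleared liquid, mixed with ethanol. Finish the washes, elute and DNase-treat.

Don't let agar push you towards CTAB/LiCl or a special polysaccharide kit. CTAB shines mostly on phenolic-heavy browns. On agar reds, its slow workup loses RNA, while columns usually deliver upwards of fourfold more, with better integrity. Not many species have been tested, so check three aliquots of spare powder before committing.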